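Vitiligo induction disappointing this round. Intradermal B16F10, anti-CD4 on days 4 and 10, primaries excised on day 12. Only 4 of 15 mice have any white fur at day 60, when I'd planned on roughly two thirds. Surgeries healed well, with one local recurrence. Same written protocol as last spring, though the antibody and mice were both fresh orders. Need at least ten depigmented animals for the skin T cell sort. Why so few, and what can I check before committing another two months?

I'd suspect incomplete CD4 depletion first, since the response depends on removing regulatory T cells and the antibody is new. Four of 15 is too far below two thirds to dismiss as luck.

Compare the clone, stock concentration and actual dose with last spring's. The usual regimen is 250 µg of GK1.5 intraperitoneally, and reusing the old volume with a more dilute lot would underdose. Then dose three spare mice and bleed them two or three days later alongside an untreated control, adding the old lot if any remains. Stain for CD3, CD8 and CD4 using the noncompeting clone RM4-4, because bound GK1.5 can mimic depletion by masking staining. You want over 95% loss, so correct the dose or replace the lot if it falls short. Bleeding the day 60 mice won't settle this, as their CD4 cells will have been recovering.

Next likeliest is weak priming from the tumors. Compare excision sizes with last spring's, and check whether they moved with the skin. If they were smaller, ask how the cultures looked. Crowded B16F10 turns dark and dendritic and can give smaller tumors and less vitiligo despite good viability, probably because the cells differentiate. Use an early passage, mycoplasma negative vial, stay below 80% confluence at every passage, and inject to raise a tight intradermal bleb. The pellet should be gray to white, so replace a blackened culture with a fresh thaw. Color also varies with medium and subline, so compare with a sparse culture of your own stock.

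If both check out, look at the mice. Substrain, vendor, age, sex and microbiota can all shift immune responses, so match the spring order as closely as possible.

Meanwhile, keep the eleven negatives another month and look closely around the scar, where whitening usually starts. It only shows as new hair grows, so clipping or depilating a patch may reveal a few more, provided you treat all sort animals alike.

For the repeat, I'd start 25 to 30 mice, which gives you a good chance of ten even at 45% incidence. Look for tumors over 2 mm in more than 90% of mice on day 4, confirm depletion around day 7, and check depigmentation a month after surgery so you can start a backup cohort early. If yield stays low, transferring about 10^4 congenically marked pmel CD8 cells before implantation gives you a trackable readout of priming, though it changes the population you sort.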